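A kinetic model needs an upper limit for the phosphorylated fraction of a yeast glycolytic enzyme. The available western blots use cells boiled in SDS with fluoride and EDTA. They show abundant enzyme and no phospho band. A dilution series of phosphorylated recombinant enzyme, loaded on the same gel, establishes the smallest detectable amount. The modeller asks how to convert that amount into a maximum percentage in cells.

Do not calculate the limit yet. The standards bypassed extraction, and boiling cells in SDS can wipe out phospho detection despite inhibitors without removing the total band.

Take two pellets from a single culture. Boil one, lyse the other with glass beads in chilled inhibitor-containing buffer, and leave that lysate unheated. Blot equal amounts with both antibodies. A specific band recovered with beads invalidates the proposed ceiling. How often this happens is unknown. If both remain blank, add phosphorylated standard before lysis to check recovery before considering enrichment or any bound.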